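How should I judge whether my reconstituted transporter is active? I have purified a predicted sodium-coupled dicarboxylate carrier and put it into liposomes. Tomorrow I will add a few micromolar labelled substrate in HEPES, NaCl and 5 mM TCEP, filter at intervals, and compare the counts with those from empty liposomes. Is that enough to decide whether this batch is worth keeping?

You could discard a good batch, because that buffer may give near-background counts. TCEP looks too bulky to compete, but it has three carboxylates on flexible arms, and the site appears to need only two. Treat any millimolar additive sharing your substrate's binding groups as an inhibitor until tested.

Leave the reductant out, or use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP. Those levels rest on one transporter, so compare initial rates with and without your choice, matching pH, sodium and potassium, before judging the batch.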